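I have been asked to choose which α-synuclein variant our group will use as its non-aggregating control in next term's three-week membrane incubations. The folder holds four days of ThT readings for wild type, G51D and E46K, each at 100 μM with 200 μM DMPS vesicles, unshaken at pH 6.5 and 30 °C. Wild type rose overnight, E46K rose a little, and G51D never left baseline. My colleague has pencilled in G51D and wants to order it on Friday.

Approving G51D today could make one of our brightest samples the negative control. On DMPS, slow variants can idle or pause for 200–300 h, then outshine wild type fiftyfold or more. Four days cannot exclude that.

I'll book 600 h and record every variant for at least 400 h, keeping wild type's plateau below 1% of the detector range so late rises fit. Structure can change under steady ThT, so I'll take a starting circular dichroism spectrum, then spectra and electron micrographs at 200, 400 and 600 h. The order must wait.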